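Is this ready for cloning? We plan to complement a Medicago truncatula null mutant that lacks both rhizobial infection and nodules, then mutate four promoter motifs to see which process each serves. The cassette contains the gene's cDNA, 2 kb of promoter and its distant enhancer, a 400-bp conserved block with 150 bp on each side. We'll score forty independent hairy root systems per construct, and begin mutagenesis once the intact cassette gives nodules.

Most people would ask about insertion-site effects, but forty independent root systems per construct should average those out reasonably well.

I'd pause over accepting any rescue from a tightly clipped element as a licence to dissect it. Something that is just adequate passes that test as surely as something robust. Once you start removing sites, however, the marginal version may fail at tasks that a fuller one would still perform. The missing margins probably provide extra binding sites or suitable spacing, although this hasn't been settled.

Your enhancer keeps only 300 bp beyond its conserved block, so it might make an infection motif look essential for organogenesis as well. That happens at Lotus NIN, where nodule formation depends on the Cyclops-binding element with a 1-kb enhancer, but not with a 5-kb one. Whether your gene behaves that way needs checking.

Add one step before mutagenesis. Clone a second enhancer fragment of several kilobases, with native sequence on both sides, and compare both intact cassettes with wild type. Five kilobases is a sensible first try, though no universal size is known. Measure the proportion of root systems rescued for each process, counting total and infected nodules separately with fluorescent bacteria and confirming by sectioning. Put your four mutations into the cassette nearest wild type throughout. If one then wipes out both processes, repeat it with a longer fragment, where the return of either would show that the requirement depended on the construct.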